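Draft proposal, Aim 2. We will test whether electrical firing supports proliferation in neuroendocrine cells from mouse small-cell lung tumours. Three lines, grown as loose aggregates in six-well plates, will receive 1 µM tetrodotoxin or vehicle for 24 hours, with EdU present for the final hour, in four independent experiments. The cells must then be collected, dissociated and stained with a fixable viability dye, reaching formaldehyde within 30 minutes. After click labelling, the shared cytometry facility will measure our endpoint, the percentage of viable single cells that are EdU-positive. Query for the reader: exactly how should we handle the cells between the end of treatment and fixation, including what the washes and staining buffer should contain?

My two arms should differ only in their 24 hours of sodium channel block, but harvesting adds another difference: tetrodotoxin washes off, so treated cells may resume firing. Would that reach my endpoint? It would matter for calcium or a phosphoprotein. I am measuring EdU already built covalently into DNA, though, and renewed firing cannot erase it. Nor is it likely to drive an appreciable number of cells into S phase and label them within 30 minutes, especially once free EdU is gone and the cells are cold. I see no reason for toxin in the washes.

I next wonder whether I recover the same population from each arm. If treatment changes adhesion, taking only the floating aggregates would select different cells, so I want the whole well. Both arms could also lose fragile cells during dissociation, which the vehicle control would not reveal. But these aggregates are loose, and brief, gentle dissociation should release most cells intact. Nothing here suggests a loss selective for S phase.

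Could labelling time drift between tubes? Cells keep incorporating EdU until washed, but a few extra minutes mainly changes brightness, and I am counting positives in an S phase lasting hours. Harvesting paired wells together is enough.

That leaves the viability dye, which reacts with amines. Serum, albumin or Tris would consume it and blur the dead-cell gate in both arms alike. Plain PBS avoids that, and the cells should tolerate it for a short stain.

I will collect each whole well, processing pairs together, pellet for three minutes at 300 g, and dissociate in Accutase for three minutes with gentle pipetting. I will wash in cold PBS, stain for ten minutes on ice in protein-free PBS containing the dye, wash in PBS with 1% BSA, and resuspend in 4% formaldehyde within 30 minutes. I am confident that no buffer needs tetrodotoxin or EdU.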